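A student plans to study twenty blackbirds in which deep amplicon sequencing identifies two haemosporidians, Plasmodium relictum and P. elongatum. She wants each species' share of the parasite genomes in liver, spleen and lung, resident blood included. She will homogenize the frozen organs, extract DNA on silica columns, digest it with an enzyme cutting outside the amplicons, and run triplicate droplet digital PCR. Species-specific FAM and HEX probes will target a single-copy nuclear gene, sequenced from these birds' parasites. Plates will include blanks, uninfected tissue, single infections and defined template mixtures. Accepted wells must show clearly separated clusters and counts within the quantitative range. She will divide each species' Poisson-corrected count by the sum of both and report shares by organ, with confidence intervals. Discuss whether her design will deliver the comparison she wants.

The first quantity we need is how much parasite DNA fits into a well. A bird cell holds roughly 2.5 picograms of DNA, red cells included, so 500 nanograms represents about 200,000 cells. At one parasite genome per thousand cells, we load around 200 targets per well, or 600 across triplicates. At one per hundred thousand, we load only two per well. Light infections could therefore be unmeasurable, but her requirement for counts within the quantitative range keeps those from becoming spurious shares. Her results will describe the organs that pass.

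At the other extreme, could an abundant species swamp the rarer one? With roughly 20,000 droplets, even 10,000 targets leave about 60% empty, and Poisson correction handles multiple occupancy. Competition in shared droplets or probe cross-reaction could blur the calls, but single infections, defined mixtures and the cluster requirement test exactly that. Modest differences in amplification efficiency matter little when we count endpoint positives.

Next we ask whether one count means one genome for both species. A single-copy nuclear target avoids differences in mitochondrial copy number, and sequencing these birds' parasites addresses primer and probe mismatches. Digestion reduces viscosity while sparing the amplicons. Column fragments run to tens of kilobases against targets of roughly a hundred bases, so breakage should cost about one percent or less, similarly for both. Overall extraction yield cancels in the ratio.

Biology offers two further objections. A dividing parasite may hold tens of genomes or more, and blood within an organ may contribute more parasites than the tissue does. Those would matter if she wanted numbers of infected cells or evidence of tissue preference. She has asked for genome shares with resident blood included, so both belong in her measurement.

I am fairly confident that the design will deliver her comparison, with little risk of misleading shares among samples that meet her criteria. She should go ahead as planned.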